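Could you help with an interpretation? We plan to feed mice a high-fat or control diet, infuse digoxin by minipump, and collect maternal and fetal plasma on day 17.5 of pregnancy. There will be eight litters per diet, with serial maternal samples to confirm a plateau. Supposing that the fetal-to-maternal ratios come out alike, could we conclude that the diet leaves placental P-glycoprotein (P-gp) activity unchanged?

Most people would ask whether obesity alters maternal clearance, but that cancels out of a ratio taken at a plateau. My concern is that you are judging one membrane by what crosses a whole tissue. Whenever a molecule can travel around that membrane, its distribution says little about the pumps there.

Mouse placental P-gp lies between two syncytial layers whose cytoplasms are connected by gap junctions. Digoxin is narrow and crosses membranes poorly, so much of it probably goes through the junctions. Although it is an excellent probe in brain, halving placental P-gp should raise its fetal ratio by only about 17%. Similar ratios could therefore lead you to call a badly weakened barrier normal.

Use a bulky, lipophilic substrate instead. With paclitaxel, the same loss predicts a rise of about 75%. Start at 3 µg/h subcutaneously for 48 hours, keep your plateau check, and make sure the assay can quantify 0.2 ng/mL. Paclitaxel is heavily protein bound, so measure unbound fractions by equilibrium dialysis for each diet, and multiply each total ratio by the fetal unbound fraction divided by the maternal one before comparing groups.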